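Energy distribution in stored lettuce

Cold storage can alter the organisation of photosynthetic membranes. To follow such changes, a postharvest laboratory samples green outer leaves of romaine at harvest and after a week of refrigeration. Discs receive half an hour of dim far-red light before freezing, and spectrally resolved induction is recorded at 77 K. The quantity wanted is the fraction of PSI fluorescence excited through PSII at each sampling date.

In a frozen leaf, PSII fluorescence declines so gradually towards long wavelengths that it persists after the PSI band has faded. Its share of the signal is smallest around 750 nm and larger on either side. A reading at 735 or 780 nm, taken as pure PSI, consequently credits spillover with light that PSII emitted itself.

For each date, tabulate replicate values of R = Fv/Fm at 690 nm and at 10 nm intervals between 730 and 780 nm. Adopt the wavelength of lowest R as the PSI channel. Next, use the measured Fm spectrum to fit the far-red values by least squares:

R(λ) = RI + (R690 − RI)(a + bλ)/Fm(λ).

The unknowns are the tail coefficients a and b, and RI, the Fv/Fm of PSI alone. The PSII share is γ = (a + bλ)/Fm(λ), and the spillover fraction in the chosen channel is S = (R/R690 − γ)/(1 − γ).

An acceptable fit reproduces the dip and places RI beneath every observed R. Because γ is inferred, and the model has been checked in few species, also quote S across γ = 0–0.20.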